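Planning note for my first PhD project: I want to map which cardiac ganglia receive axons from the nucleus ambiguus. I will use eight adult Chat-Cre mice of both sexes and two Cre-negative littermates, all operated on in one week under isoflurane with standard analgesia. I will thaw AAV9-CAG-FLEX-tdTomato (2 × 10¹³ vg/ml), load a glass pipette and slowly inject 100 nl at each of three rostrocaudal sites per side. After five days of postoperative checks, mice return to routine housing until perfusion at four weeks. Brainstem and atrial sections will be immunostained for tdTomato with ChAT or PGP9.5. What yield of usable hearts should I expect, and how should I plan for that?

My ceiling is eight hearts, since the Cre-negative mice only test for leak. The nucleus ambiguus is narrow and deep, so I could miss it, but three sites per side give reasonable coverage. Four weeks should suffice to fill the axons, especially with immunostaining. Targeting and surgical losses alone might leave six hearts, at a guess.

That assumes the mice tolerate expression. Each receives 600 nl, or 1.2 × 10¹⁰ genomes, with a strong promoter driving tdTomato. Heavy AAV loads and sustained fluorescent protein overexpression can injure neurons. Cre dependence offers no protection to the cholinergic cells, which here include the motor neurons of the larynx, pharynx and oesophagus as well as my cardiac neurons. Damage on one side is generally survivable, whereas bilateral damage can cause failed swallowing, aspiration and airway obstruction. I would be exposing much of the column on both sides.

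Would my checks catch that? Five days covers surgical injury, but expression builds over the following weeks, so mice could recover well and then decline in routine housing. With every operation done in one week, all eight would be committed before the first warning. Even survivors could have lost cardiac axons, making innervated ganglia look empty.

I do not know the toxic threshold for this preparation, so I cannot defend a numerical yield. Because all eight share the dose, though, delayed toxicity could plausibly cost me most or all of the hearts, and adding mice would not fix it.

I will therefore start with two Cre-positive mice injected unilaterally at about a tenfold dilution, which is a starting guess, and hold the rest until four-week histology shows healthy ambiguus neurons and labelled atrial terminals. I will also monitor weight and breathing daily through to perfusion, with humane endpoints agreed with the vet.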